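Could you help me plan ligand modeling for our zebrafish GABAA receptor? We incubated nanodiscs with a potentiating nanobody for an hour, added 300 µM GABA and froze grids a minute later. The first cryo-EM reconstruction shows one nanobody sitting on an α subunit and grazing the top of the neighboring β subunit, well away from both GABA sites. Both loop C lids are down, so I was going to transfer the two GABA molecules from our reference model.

Hold off, because the pocket whose lid belongs to the grazed β subunit may be closed but empty. A potentiator added first can apparently shut that lid from a distance, excluding normally saturating GABA. Refine without symmetry, contour for strong GABA density at the uncontacted subunit's pocket, and inspect the other at that level, confirming comparable side-chain definition. Build only supported ligands. Evidence for this effect is thin, so also freeze a matched sample with GABA added first. If missing density returns, that supports exclusion by early closure.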